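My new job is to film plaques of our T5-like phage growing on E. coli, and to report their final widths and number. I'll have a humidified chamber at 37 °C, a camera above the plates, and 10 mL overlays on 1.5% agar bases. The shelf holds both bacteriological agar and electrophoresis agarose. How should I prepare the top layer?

Drying during a long recording would be the usual fear, but the humidified chamber covers that. What I should remember is that I'm measuring spread through a material of my own choosing. A stronger matrix can slow an advancing front, leaving me to attribute its resistance to the thing that's advancing.

Clear, pure agarose is tempting for photography, but it probably holds phage back. At 0.3% I could get plaques half as wide as in agar, and fewer of them, and describe this phage as a poor spreader.

So I'll begin with 0.3% bacteriological agar, set level for 30 minutes. The familiar 0.5–0.75% would shrink plaques too, and can cut the titer severalfold. Before filming, I'll compare 0.2%, 0.3% and 0.5% in duplicate, three times independently, to confirm that counts have levelled off by 0.3%. If I need bigger images, I'll consider 0.2%, with longer setting and fewer plaques per plate.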